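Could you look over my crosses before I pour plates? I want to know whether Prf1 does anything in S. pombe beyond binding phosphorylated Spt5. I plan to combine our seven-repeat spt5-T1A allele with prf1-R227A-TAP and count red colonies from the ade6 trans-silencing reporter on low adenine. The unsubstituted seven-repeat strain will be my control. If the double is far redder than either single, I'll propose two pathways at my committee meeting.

Change the spt5 allele first. Seven repeats is itself a mutation: expect about three quarters of your double-mutant colonies to silence, even though your control looks wild-type. At the native eighteen repeats, that synergy disappears and the double resembles the singles.

Synthesize T1A in all eighteen repeats and integrate it at spt5. Plate wild type, both singles and the double together, about 1,000 cells each in three or four replicates. Include wild-type Prf1-TAP with each array allele, because the tag can mimic R227A. Take the eighteen-repeat comparison to your committee as the basis of your model.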